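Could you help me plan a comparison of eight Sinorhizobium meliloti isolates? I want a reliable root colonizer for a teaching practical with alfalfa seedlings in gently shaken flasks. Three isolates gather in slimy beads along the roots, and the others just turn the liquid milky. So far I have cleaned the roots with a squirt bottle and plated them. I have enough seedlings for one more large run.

Put the squirt bottle away. Those beads may hold much of the root population, so blasting them off could make your best isolate look ordinary. Spend the run testing passage between plants alongside your counts.

For each isolate, colonize twelve seedlings and a few spares for two days. Lower each slowly into clean medium twice, even if beads remain. Before-and-after photographs of the spares will show what comes off. Do take them, as this behavior is documented for one Bacillus lineage and your rhizobia may differ.

Harvest six seedlings immediately. Give each of the other six a fresh flask containing a distinguishable sterile seedling and no added culture. Shake for two days at about 90 rpm, then rinse the new plants the same way.

Sonicate each harvested root in 1 mL of saline until counts level off, verify dispersal microscopically, and plate. Rank both sets by average log CFU per millimeter. Take the isolate that tops both, or, if they conflict and much slime was lost, favor the one that best colonized the new plants.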